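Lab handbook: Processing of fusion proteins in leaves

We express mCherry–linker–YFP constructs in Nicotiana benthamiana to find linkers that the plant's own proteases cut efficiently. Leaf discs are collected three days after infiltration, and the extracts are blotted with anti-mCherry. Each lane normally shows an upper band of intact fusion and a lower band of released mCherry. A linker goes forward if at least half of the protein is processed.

1. Never reject a linker on this blot alone, because weak detection of released mCherry can make processing appear at least fivefold lower than it is.
2. Blot the extracts with anti-GFP too, and compare product/(product + intact) between antibodies. A mismatch reveals unequal detection.
3. Measure FRET loss relative to unprocessed and fully processed controls, because this bypasses transfer.
4. Mark unchecked ratios as possible large underestimates. Apply no standard correction, because evidence is limited and only these checks will show how leaf extracts behave.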